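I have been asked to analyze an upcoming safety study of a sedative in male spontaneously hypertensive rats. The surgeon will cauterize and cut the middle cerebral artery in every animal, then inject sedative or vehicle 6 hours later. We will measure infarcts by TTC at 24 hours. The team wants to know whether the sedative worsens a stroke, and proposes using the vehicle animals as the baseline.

Each infarct volume will reflect how long the tissue goes without its blood supply, whether that supply returns, and whatever the injection does. The return of blood is the part I need to think about. In hypertensive rats, reopening at 6 hours can produce 24-hour infarcts about half again as large as permanent occlusion, making an innocent drug look harmful. That finding varies between labs, so I would check it here if we were releasing a snare.

Our arteries will be cauterized and cut, though. They cannot reopen in either group, and 6 hours is only the injection time. Permanently occluded vehicle rats differ from the treated ones in the sedative alone.

I'll ask for random allocation, matched anesthesia and feeding, and blind measurement 24 hours after occlusion. For volume, I'll sum (contralateral hemisphere area − surviving ipsilateral area) × thickness across slices, and I'll report swelling separately.

The proposed baseline is right. I'll compare the two groups directly and attribute a clear increase to the sedative.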